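A mass spectrometrist might reasonably expect the default collision energy to break any peptide into useful fragments. Yet peptides with more charges than basic residues can need about half as much, probably because a loosely held proton eases cleavage. Repeated runs merely confirm their weak signal. A common setting penalises candidates whose optimum lies far away, and replication cannot reveal this.

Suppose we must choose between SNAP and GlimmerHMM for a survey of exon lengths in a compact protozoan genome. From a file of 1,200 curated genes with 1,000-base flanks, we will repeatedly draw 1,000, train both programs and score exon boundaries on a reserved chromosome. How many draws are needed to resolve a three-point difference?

Every draw changes the genes but holds both competitors to the same processing choice, so any handicap survives averaging. The programs are our peptides, and flank length is our collision energy, though no common mechanism is implied. SNAP can lose about ten exon points at 1,000 bases compared with 250, whereas GlimmerHMM is steady or slightly better. The evidence is slender and the cause unknown, but that bias is roughly three times the difference sought. More draws could simply make us confident of the wrong winner.

Flank length can weigh as heavily as gene number, and must be settled for each finder before replicates are counted. Export the genes with 250, 500 and 1,000 bases, train both programs at each length, and select by exon scores on separate tuning genes. Next, run a few draws with each program at its chosen length, and use the spread of their differences to set the number of replicates. Score the reserved chromosome once, at the end.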